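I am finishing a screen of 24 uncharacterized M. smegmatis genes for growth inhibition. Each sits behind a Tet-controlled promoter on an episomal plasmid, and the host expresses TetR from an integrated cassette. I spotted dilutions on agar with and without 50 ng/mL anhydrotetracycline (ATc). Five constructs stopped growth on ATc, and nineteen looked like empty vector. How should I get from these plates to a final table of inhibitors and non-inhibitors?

A table drawn up today could list real inhibitors among your nineteen negatives. ATc does not necessarily release TetR fully, so a protein may never reach the amount that stops growth. More ATc or less repressor may still leave it short.

1. Electroporate equal amounts of all 24 plasmids into one batch of cells lacking TetR. Include empty vector, a known inhibitor and a no-DNA control.
2. Transform the same preparations into your TetR host without ATc. Normal yields there rule out poor DNA.
3. Plate dilutions on selective agar. Divide each construct's colonies per microgram by the empty vector's in the same host, and repeat independently.

Expect inhibitors to fall roughly a thousandfold or more, whereas harmless constructs can fall about tenfold. Start with a cutoff of 0.01 and adjust it to your scatter, since it rests on limited evidence.

List a gene as inhibitory if either assay is reproducibly positive. List it as non-inhibitory at the expression achieved only if it passes both, grows normally without TetR, and retains an intact promoter and insert in those transformants.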